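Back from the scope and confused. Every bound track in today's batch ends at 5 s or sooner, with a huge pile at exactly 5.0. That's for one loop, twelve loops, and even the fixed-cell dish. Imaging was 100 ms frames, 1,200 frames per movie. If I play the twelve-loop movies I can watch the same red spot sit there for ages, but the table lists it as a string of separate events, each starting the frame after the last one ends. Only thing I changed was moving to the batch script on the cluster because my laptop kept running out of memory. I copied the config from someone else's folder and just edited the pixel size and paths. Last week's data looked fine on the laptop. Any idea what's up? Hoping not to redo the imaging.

Your imaging is almost certainly fine. The copied config is very likely cutting tracks at 50 frames, which is exactly 5.0 s at 100 ms. The fixed cells hitting the same ceiling, and one spot becoming back-to-back events, both point to software.

Compare the cluster config with your laptop settings and look for a value of 50 frames or 5 seconds. It will probably be a maximum track length, or a chunk size that splits movies into blocks without linking across them. The start frames tell you which: breaks at the same frames for every spot mean chunking, while breaks 50 frames after each spot appears mean a length cap. Remove the cap, or detect spots in chunks and link across the whole movie afterwards. If neither setting appears, check the script's defaults.

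While you're there, check the frame interval, search radius, gap closing, detection threshold and definition of bound, since you inherited those too. Run one of last week's movies on the cluster and confirm that it matches the laptop result, then reprocess today's batch from the raw files. The fixed-cell tracks should now run until they bleach.

Discard the current dwell times and event counts, since splitting shortens the former and inflates the latter.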